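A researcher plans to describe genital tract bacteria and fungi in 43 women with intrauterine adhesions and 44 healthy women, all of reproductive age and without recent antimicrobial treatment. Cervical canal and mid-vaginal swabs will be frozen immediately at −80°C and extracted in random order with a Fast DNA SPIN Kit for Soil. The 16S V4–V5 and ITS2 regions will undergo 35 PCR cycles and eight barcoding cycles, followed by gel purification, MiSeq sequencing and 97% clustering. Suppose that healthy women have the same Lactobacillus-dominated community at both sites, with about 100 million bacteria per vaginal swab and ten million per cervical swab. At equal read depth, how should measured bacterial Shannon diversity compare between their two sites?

Shannon diversity depends on the relative abundances of taxa. A tenfold difference in bacterial load does not itself change those proportions, and both swabs supply ample template to represent the community.

With 35 PCR cycles, it is reasonable to ask whether DNA from swabs, reagents or the environment would inflate diversity in the smaller cervical sample. For that to happen, contaminants would need to form an appreciable share of the starting DNA. Even a generous rough allowance of 10,000 contaminating genomes per extraction amounts to only 0.1% of a cervical sample and 0.01% of a vaginal one. Contaminant and sample DNA amplify together, so extra cycles do not erase that imbalance. Such a background might add a few rare clusters, but it would shift the Shannon index by only about 0.01, far less than the usual variation between women. Both sites also share the same extraction and primer biases.

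At equal read depth, measured bacterial Shannon diversity should be low and essentially the same in the cervical canal and mid-vagina, with Lactobacillus dominating both.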